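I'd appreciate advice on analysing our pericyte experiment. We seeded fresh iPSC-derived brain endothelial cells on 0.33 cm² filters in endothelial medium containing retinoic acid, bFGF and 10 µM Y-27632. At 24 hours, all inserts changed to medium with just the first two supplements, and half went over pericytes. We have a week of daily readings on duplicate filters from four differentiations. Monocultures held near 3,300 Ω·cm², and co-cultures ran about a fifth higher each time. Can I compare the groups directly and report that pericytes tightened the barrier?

Yes, compare them directly. A pericyte benefit can mislead when endothelial cells are replated without ROCK inhibitor, because the control may lose about half its resistance and pericytes merely restore it. All your inserts had Y-27632 for the first day, and your monocultures stayed high for a week, so your gain sits above a sound control.

Calculate TEER as (resistance − blank resistance) × 0.33 cm². Average the duplicate filters for each condition and day, and treat the differentiation as your independent unit, giving four pairs. Find the peak for each condition within each differentiation, then report the mean paired difference with its 95% confidence interval. A paired t-test is reasonable if you want a test, but show all four pairs as well. Alongside the absolute peaks, plot the time courses divided by each differentiation's monoculture peak.

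If the interval excludes zero, report that pericytes raised TEER by about a fifth in this line. Describe that as increased paracellular tightness, since resistance does not measure transcytosis.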